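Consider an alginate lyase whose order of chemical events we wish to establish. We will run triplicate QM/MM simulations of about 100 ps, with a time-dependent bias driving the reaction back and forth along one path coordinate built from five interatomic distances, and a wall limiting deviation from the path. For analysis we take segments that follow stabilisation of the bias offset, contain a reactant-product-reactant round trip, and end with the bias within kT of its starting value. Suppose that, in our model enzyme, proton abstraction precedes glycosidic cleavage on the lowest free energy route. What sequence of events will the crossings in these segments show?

I start with what this kind of biasing relies on. It works best for compact reactions in which a few distances capture the slow chemistry and everything else relaxes quickly. An alginate lyase has a flexible, charged sugar chain, but its chemistry is local: a proton leaves C5, the C4–O bond breaks, and the leaving oxygen is protonated. Five distances can describe those events, and the binding cleft holds the reacting sugars in place.

The main risk I see is hysteresis. Ring puckering, water rearrangement or movement of the leaving sugar could lag behind the bias, so that forward and reverse crossings follow different routes. To change the inferred order, that lag would have to make cleavage with the C5 proton still attached the easier route. I would expect such a large lag to show up as a drifting offset, a failed return or a substantial bias left after the cycle. The selection rejects all of these. Closure within kT doesn't prove that every slow motion has equilibrated, but what remains is more likely to shift barrier heights than to swap chemical steps.

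I also wonder whether the wall could dictate the answer. A tight wall around a wrongly ordered, fixed path could do so, and it would show as persistent pressure against the wall. Nothing here suggests that, and the individual distances let me read the order directly.

I therefore expect the reactant-to-product crossings to show C5 proton abstraction first, passing through a carbanion or enolate-like region, followed by glycosidic cleavage and formation of the C4=C5 double bond. The return crossings should retrace this route, with the glycosidic bond re-forming before C5 is reprotonated. Both directions thus report the same mechanism, although the order alone doesn't establish that the carbanion is a stable intermediate.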